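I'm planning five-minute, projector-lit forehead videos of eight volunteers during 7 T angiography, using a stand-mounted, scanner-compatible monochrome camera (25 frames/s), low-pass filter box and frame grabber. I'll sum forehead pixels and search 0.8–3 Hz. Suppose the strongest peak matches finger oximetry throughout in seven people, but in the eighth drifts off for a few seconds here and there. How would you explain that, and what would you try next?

My best guess is that the eighth person moves occasionally, and I'd next try tracking the skin region and making the peak search less jumpy. The pulse changes brightness by roughly a percent or less, so a swallow, frown or small head shift can easily swamp it. For a few seconds the motion supplies the strongest peak, especially in someone whose pulse signal is weak anyway.

Could gradient vibration or radio-frequency pickup be responsible? The camera is scanner-compatible and filtered, and all eight people get the same sequence. Angiography pulses run steadily for minutes, so serious interference should give sustained trouble across volunteers. Seven clean recordings make it a poor explanation for scattered lapses in one.

I'd line up the bad stretches with frame-to-frame displacement, glancing at the finger waveform to confirm that it stayed clean. Then I'd register the frames, keep to well-lit skin away from the eyebrows, and favour peaks near the previous heart rate, flagging any windows with large movements. You can try all that on the same videos.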